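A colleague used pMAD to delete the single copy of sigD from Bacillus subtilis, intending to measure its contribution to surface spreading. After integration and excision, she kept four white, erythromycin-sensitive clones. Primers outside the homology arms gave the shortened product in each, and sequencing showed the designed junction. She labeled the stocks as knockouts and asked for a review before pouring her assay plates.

The labels are premature. During pMAD construction, a clone can acquire a copy of the target elsewhere, even from a single-copy parent. Her junction describes only the native locus, and her plates report only vector markers. A displaced sigD, if expressed, could make the gene seem less important than it is.

She should colony-purify each candidate and run PCR with two primers wholly inside the deleted sequence, avoiding the arms, retained coding ends and stretches shared with other sigma factor genes. Parental DNA must give the product, a no-template reaction must stay blank, and each candidate's DNA must amplify an unrelated locus. She should also confirm plasmid loss by backbone PCR.

Clones lacking both internal and backbone products, with sound controls, can go into the assay. An internal band could mean a displaced copy, mixed culture or contamination, so she should restreak, test fresh DNA and discard clones that stay positive.

Displaced copies have been described only briefly, with frequency and expression unknown. Her clones may all be fine, and a few reactions will check that.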